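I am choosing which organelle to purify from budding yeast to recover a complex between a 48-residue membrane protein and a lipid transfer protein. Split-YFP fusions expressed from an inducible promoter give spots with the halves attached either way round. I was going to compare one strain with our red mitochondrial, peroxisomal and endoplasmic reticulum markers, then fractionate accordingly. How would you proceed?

Image both reciprocal strains against all three markers before choosing a fraction. Either YFP half can mask targeting information on such a short protein, so both strains can have spots while one lacks an entire compartment. Picking the smaller tag offers no guarantee.

Then tag the short protein's opposite end and compare weak with stronger induction, since each change can redirect it. If locations differ, keep every candidate fraction and probe for untagged protein. Support for this comes from limited plant work, so let your own comparison decide for yeast.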